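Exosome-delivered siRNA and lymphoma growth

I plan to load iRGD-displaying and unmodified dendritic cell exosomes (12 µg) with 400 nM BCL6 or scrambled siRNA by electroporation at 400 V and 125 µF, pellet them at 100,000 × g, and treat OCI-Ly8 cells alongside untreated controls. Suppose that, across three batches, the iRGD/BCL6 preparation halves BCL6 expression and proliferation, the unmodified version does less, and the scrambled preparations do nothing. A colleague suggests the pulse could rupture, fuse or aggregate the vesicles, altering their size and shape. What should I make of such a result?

Electroporation briefly permeabilises vesicle membranes to admit siRNA, and it can also fuse or aggregate some vesicles. Displayed iRGD promotes uptake through αv integrins, while the siRNA sequence determines which transcript is silenced.

For pulse damage to explain your result, it would have to suppress BCL6 and growth only when the BCL6 sequence was present. The scrambled preparations undergo the same pulse and spin yet do nothing, so damaged vesicles are not themselves causing the effect. The unmodified exosomes are also processed identically, so a general change in size or shape would not explain the iRGD advantage repeating across three batches. Rupture would mainly reduce delivery. Particle sizing or electron microscopy would help describe the preparation, but the comparison does not depend on it.

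I would take the result as good evidence that the preparation delivers active BCL6 siRNA, roughly halving BCL6 expression and OCI-Ly8 proliferation in culture, and that iRGD display makes it more effective.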